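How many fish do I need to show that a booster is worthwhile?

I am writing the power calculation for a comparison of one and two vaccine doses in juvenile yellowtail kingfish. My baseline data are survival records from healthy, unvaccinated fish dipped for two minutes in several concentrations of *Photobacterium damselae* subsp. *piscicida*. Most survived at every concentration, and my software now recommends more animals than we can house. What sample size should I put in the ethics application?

Fix the baseline before calculating anything. Brief baths kill intact kingfish rarely and unpredictably, apparently because skin keeps this bacterium out, so stronger baths probably won't help. Request approval for one 1–2 mm tail cut under anesthesia immediately before immersion, which makes mortality track concentration. The evidence is slim, so pilot 10⁴–10⁷ CFU/mL in cut fish. Choose a dose killing 60–80%, and calculate your sample size from that rate. Marked groups can share tanks because uninjured tankmates seldom become infected, but include cut, sterile-bath controls. Your booster estimate may omit protection acting at the skin.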